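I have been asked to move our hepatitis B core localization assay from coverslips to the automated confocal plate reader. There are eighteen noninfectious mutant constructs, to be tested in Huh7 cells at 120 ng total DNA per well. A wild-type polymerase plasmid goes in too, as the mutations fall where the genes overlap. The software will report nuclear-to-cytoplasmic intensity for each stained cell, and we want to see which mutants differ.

My instinct is to load the master mix with polymerase so that no cell misses out. But that would tend to trap core in the cytoplasm and shrink the differences I am after. Measuring thousands of cells cannot correct a shift that happened inside them.

I need polymerase under a fifth of the core plasmid mass, which means under 120/6, or 20 ng. I will start with 15 ng against 105 ng core. That rule comes from just one polymerase construct, and our promoter could be stronger. My pilot plate will therefore give a nuclear mutant 0, 4, 8 and 15 ng, with core unchanged and empty vector making up the difference. A falling intensity ratio would send me to a smaller dose.

I also cannot tell the software that any nuclear signal is a hit. Wild type may sit in the nucleus early on or at low expression. I will map it over a few doses and times, then put it on every plate with matching DNA, fixation and antibody. Parallel lysates will tell me whether the mutants express comparably.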